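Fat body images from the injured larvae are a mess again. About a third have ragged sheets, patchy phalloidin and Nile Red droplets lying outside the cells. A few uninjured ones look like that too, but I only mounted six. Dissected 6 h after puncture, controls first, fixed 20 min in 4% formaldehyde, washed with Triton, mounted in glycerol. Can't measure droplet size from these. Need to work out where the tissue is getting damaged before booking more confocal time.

My best bet is tearing during dissection or mounting, since the controls show it too. Six is too few to blame the injury, and doing controls first confounds the comparison. In order of suspicion:

1. I'm tearing unfixed tissue or letting it wait. I'll invert the larvae, leave the fat body attached, and fix each immediately for 30 min in fresh 4% formaldehyde, alternating groups.
2. The coverslip is crushing it. I'll use a spacer of about 120 µm and avoid pressing or sliding.
3. Triton is disturbing the droplets. Nile Red doesn't need it, so I'll wash in PBS and use 0.1% saponin if phalloidin needs help. Methanol-free fixative should also preserve actin better.

To locate the damage, I'll inspect uninjured tissue after dissection, fixation, washing and mounting, splitting it with and without Triton and spacers, about five larvae each. Ragged edges before washing implicate dissection, while droplets escaping under the coverslip mean crushing. An ordinary fluorescence scope will do.

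Then I'll score a dozen per group blind, imaging the same day, and book the confocal once controls are consistently intact. If only injured larvae still fall apart, it may be real, or the pin is hitting fat body, so I'll measure away from the wound. Fat body can also push out through the wound when early third instars are pricked in PBS. If I see that, I'll discard those larvae and try pricking under mineral oil to keep it inside, then hold all groups in the oil on ice for ten minutes.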